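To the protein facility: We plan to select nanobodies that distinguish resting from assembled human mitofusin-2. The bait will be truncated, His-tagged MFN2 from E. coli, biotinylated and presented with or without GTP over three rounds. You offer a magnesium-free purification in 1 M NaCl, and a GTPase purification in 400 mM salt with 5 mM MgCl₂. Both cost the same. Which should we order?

Your selection compares a target with and without something that its production host makes in abundance. Whenever the source can provide the treatment, leaving it out of a tube doesn't guarantee an untreated sample, and the two conditions may be nearly identical. Plant biologists meet this when they aim a methylating enzyme at DNA introduced into a leaf. A methylation-dependent reporter can fail to respond, probably because the leaf has already methylated it.

For you, the earlier dose comes from bacterial GTP. Your supposedly resting bait would be largely assembled, so you could discard good dimer-specific nanobodies because they bind both baits, while missing those specific for the monomer.

Please order the magnesium-free purification. In the ordinary GTPase buffers, truncated MFN2 keeps host nucleotide and comes out mostly as dimers, which persist after hydrolysis. We will use 1 M NaCl through lysis and Ni-NTA, followed by overnight dialysis in 800 mM NaCl, all without magnesium. The protein will first meet 5 mM MgCl₂ and 150 mM KCl at gel filtration. Before biotinylating it, reserve aliquots to confirm empty sites by HPLC and monomers by light scattering.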